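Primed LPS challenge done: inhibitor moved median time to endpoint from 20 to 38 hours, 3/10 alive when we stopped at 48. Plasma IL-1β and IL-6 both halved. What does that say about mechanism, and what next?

It suggests partial protection, but doesn't yet show that the inhibitor acts through caspase-11. Lower IL-1β fits, but IL-6 doesn't need the inflammasome for release. With both halved, I would consider these explanations in order:

- The compound may dampen TLR4 signaling or priming. Even after poly(I:C), blocking TLR4 can prevent death at moderate LPS doses and delay it at high ones. Check TNF at 90 minutes and splenic caspase-11 and pro-IL-1β, which a selective inhibitor should largely spare. Dose after priming if you didn't already.
- It may inhibit caspase-11, with IL-6 falling because there is less tissue injury. That is more plausible if you sampled late. At high LPS doses, even full inhibition may rescue only a minority. Measure drug levels and redose if exposure fades early.
- It may act downstream on NLRP3 or caspase-1, which would lower IL-1β but spare lysis after LPS transfection.

Start with macrophages, comparing LDH release after cytosolic LPS, TNF after extracellular LPS, and IL-1β after nigericin. Then run about five mice per group, giving vehicle or inhibitor to wild types and Casp11 knockouts, with an early bleed and tissue gasdermin D cleavage at four to six hours. Cytokine suppression in the knockouts reveals another target.

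Analyze the current curves by log-rank, censoring the three survivors at 48 hours. If the compound proves selective, repeat with sustained exposure and follow for five to seven days, since stopping at 48 hours can't distinguish rescue from delay. Check that it also protects poly(I:C)-primed Tlr4 knockouts, at an LPS dose that reliably brings them to endpoint on vehicle while Casp11 knockouts keep an advantage. Pilot around 25 mg/kg in PBS, since colonies and lots vary.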